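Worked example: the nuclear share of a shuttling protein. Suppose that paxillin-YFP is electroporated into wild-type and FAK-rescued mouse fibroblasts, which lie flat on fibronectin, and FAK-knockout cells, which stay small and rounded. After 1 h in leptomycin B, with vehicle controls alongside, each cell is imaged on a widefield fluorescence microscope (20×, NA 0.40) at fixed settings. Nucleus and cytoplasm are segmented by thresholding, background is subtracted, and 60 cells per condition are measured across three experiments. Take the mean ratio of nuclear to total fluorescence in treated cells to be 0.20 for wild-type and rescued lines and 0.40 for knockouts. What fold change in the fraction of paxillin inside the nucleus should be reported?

The arithmetic gives 0.40 divided by 0.20, or twofold, but I need to ask what the camera counts as nuclear. A widefield objective at NA 0.40 has a depth of field of a few micrometres and does not reject out-of-focus light. The nuclear mask therefore collects the whole column through the cell, including cytoplasm above and below the nucleus. Background subtraction does not remove that contribution.

What would I see if no paxillin entered the nucleus at all? In a flat fibroblast, most cytoplasm lies outside the nuclear outline, so perhaps 0.05 to 0.15 of the signal would fall within it, as a rough estimate. For a rounded cell, I can picture a sphere with a central nucleus of 0.6 times its radius. The column through the nucleus contains about 49% of the cell volume, and the nucleus itself occupies 22%. The remaining 27%, divided by the 78% that is cytoplasm, gives an apparent nuclear share of about 0.35 with an empty nucleus. Real knockouts may be flatter, but this rough calculation shows that shape could supply the entire difference of 0.20.

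Do the controls protect me? Restoring FAK also restores spreading, so the rescue would look the same under either explanation. The vehicle controls are more useful, because a rise with leptomycin B within one line supports nuclear accumulation, provided shape stays constant. However, I have not been given those values, and subtracting them would not by itself recover the absolute nuclear fraction.

I would report no fold change in the true nuclear fraction from these data. The projected signal ratio doubles, but this probably overstates any real increase, and there may be none. To obtain the number, I would collect confocal stacks with an independent nuclear stain, integrate fluorescence over nuclear and whole-cell volumes in treated and vehicle cells, and check the segmentation with a fluorescent protein confined to the cytoplasm.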